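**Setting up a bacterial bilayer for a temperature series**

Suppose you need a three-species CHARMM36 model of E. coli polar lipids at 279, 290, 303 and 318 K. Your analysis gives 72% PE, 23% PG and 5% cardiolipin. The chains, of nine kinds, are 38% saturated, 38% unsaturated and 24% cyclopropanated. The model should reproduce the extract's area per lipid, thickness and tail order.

Picking the most abundant lipids tends to give an overly ordered bilayer. Palmitoyl at every sn-1 position raises saturation to 50%, and omitting minor chains removes the varied lengths and kink positions that hinder packing. Each fault needs its own remedy.

First, match chain classes and headgroups together. A class's fraction is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its chains in that class and Nᵢ its total chains. Accept a lipid with no saturated chain if the totals require it.

Second, use oleoyl (18:1 Δ9) in place of native 18:1 Δ11. A kink nearer mid-chain disturbs packing more, offsetting the lost variety. Keep cyclopropane rings at 9,10 for the same reason.

Here, use 72% POPE, 23% PG with two cy17:0 chains, and 5% cardiolipin carrying one cy17:0, one oleoyl and two palmitoyls. Saturation is then 39%.

Experience elsewhere is mixed, so check all three properties against a full-composition simulation at each temperature, with microsecond replicates at 279 K. Retain the full composition for permeability, compressibility or lipid sorting.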